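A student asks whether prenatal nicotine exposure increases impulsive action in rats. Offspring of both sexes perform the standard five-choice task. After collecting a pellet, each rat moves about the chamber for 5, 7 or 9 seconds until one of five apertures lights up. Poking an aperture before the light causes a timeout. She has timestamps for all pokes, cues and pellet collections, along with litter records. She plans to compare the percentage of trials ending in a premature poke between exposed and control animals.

**1. The rats move about freely during the delay. Why does that matter for scoring?**

It means there is no required hold to break. When an animal must keep its snout in a port until a cue, it can pull out and return without reaching a reward port. Those canceled responses are several times more common than completed ones, so ignoring them can hide an impairment. Here, there is no withdrawal and return to score, and the timestamps contain no overlooked hold breaks. Premature pokes are the appropriate measure, and the student should proceed as planned.

**2. How should she carry out the comparison?**

For each rat, she divides premature pokes by all trials started, including correct, incorrect, omitted and premature trials, and multiplies by 100. She does this separately for each delay and plots the values, because pooling easy and difficult waits can dilute a difference.

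She then tests exposure, delay and their interaction, accounting for sex, repeated measurements and litter. Litter matters because siblings shared the prenatal treatment. She inspects individual values to make sure a few extreme rats do not drive the result. Finally, she compares completed trials and mean reaction times to screen for differences in learning, motivation or movement.

**3. What can she conclude from the outcome?**

A reliably higher percentage in exposed rats, with otherwise comparable performance, supports increased impulsive action in this task. If the groups are similar, she reports that premature responding did not detectably differ and gives the estimate with its confidence interval. Neither outcome calls for rescoring the logs. If she needs to distinguish impulsivity from general hyperactivity, she should measure activity independently. Attention lapses are also a separate question and need their own analysis.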